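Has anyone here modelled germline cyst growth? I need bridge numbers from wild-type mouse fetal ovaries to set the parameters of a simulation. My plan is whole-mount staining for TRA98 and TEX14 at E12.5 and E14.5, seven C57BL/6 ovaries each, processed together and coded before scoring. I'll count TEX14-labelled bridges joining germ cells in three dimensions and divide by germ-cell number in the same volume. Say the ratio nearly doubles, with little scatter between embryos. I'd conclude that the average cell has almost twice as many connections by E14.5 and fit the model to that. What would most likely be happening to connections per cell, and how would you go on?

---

I would start with what the geometry allows. Incomplete divisions produce a branching tree, so a cyst of n cells has n minus one bridges. Your ratio must therefore stay below one, and connections per cell, which are twice that ratio, must stay below two. Pairs already give a ratio of 0.5, groups of four give 0.75, and groups of eight give about 0.88. A true doubling would require the average connected group at E12.5, counting single cells, to hold about two cells or fewer. These cells have been dividing incompletely since around E10.5, so that seems low, although cyst fragmentation keeps it from being impossible.

Could the counting mislead you? Joint processing and coding make batch effects and scorer bias unlikely, and dividing by cell number handles denser packing. Requiring a bridge to join two cells should also exclude most discarded midbodies. Small scatter, however, would not expose an error tied to developmental stage.

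That leaves the label. TEX14 is recruited to the cytokinetic bridge and stabilises it, so you are counting bridges that have accumulated enough to be seen. At E12.5 the cells are still cycling and many connections are young, whereas by E14.5 most have stopped dividing and are entering meiosis. Early bridges with little detectable TEX14 would produce your result very reproducibly.

I think connections per cell most likely rise much less than twofold, and could be nearly flat, with much of the increase reflecting TEX14 accumulation. I am sure of the geometric limit and moderately confident of that explanation. Before fitting, I would recount a subset at both ages using an independent bridge marker such as RACGAP1 with a membrane outline, and confirm by serial electron microscopy that some TEX14-negative candidates are open connections. Then fit the model to total bridges, treating the TEX14-positive fraction as a separate quantity that can change with age.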